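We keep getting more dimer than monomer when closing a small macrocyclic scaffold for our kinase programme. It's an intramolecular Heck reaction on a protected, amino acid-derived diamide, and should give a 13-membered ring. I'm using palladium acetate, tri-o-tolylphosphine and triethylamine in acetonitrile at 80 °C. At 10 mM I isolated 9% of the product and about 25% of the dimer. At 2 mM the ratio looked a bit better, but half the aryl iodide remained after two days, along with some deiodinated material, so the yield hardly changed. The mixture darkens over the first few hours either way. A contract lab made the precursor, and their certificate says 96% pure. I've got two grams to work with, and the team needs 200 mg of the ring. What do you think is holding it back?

Most likely the diamide prefers an extended shape, so closure is slow, and at high dilution your palladium dies before finishing. The darkening and leftover iodide fit that.

I'd combine slow addition with a longer-lived catalyst system. On 50 mg, try 10 mol% palladium acetate, tetrabutylammonium chloride (1 equivalent) and sodium bicarbonate (3 equivalents) in degassed DMF at 80 to 90 °C. Add the substrate over eight hours to a final 5 mM. Chloride stabilizes the palladium, and dropping triethylamine removes a likely hydride source for deiodination.

Sample during the addition. If iodide accumulates, the catalyst is still failing, so add it in portions or try a sturdier ligand such as tri-tert-butylphosphine with dicyclohexylmethylamine. Run one trial on recolumned precursor too, since 96% purity doesn't exclude a catalyst poison, although that wouldn't explain the dimer.

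If iodide disappears promptly and dimer still wins, the ring's geometry is the limit. Adding a removable group such as 2,4-dimethoxybenzyl to an amide nitrogen can favour the folded conformer. Start with the amide farther from the reacting carbons, since nearby bulk may block closure. The best site is uncertain for a Heck, so test both on a small scale. This usually means remaking the precursor, with reductive amination before acylation. Otherwise, do the Heck intermolecularly and close by lactamization.

Cap the screening at about 300 mg. Allowing for loss of HI, roughly 15 to 20% yield on the remainder should deliver your 200 mg, so even a modest improvement is enough.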